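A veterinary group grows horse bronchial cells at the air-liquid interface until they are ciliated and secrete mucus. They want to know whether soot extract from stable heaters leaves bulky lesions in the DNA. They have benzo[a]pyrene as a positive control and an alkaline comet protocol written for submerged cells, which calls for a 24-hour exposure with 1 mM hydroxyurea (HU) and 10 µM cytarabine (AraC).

**Why might that protocol hide a response?**

The inhibitors reveal adducts by holding repair breaks open, but standard amounts can damage differentiated vehicle controls even when monolayers tolerate them.

**What should the group change?**

They should titrate downward around 0.25 mM HU and 2.5 µM AraC, supplied basally, testing vehicle and about 0.57 µg/cm² apical benzo[a]pyrene at each level.

**Which level should they keep?**

They need a nontoxic pair that reveals benzo[a]pyrene while controls stay near 20% tail DNA. The starting values rest on limited evidence and need confirming in horse tissue.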